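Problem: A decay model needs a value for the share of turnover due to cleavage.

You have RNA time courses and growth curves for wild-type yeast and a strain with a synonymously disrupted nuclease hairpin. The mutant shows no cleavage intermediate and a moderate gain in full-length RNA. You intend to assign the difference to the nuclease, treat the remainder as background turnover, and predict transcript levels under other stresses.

Possible cause of error: The subtraction assumes equal background turnover in both strains. Recoding can introduce a splice acceptor and open a decay route present only in the mutant. The model would then give cleavage too little weight and background too much, carrying that error into its predictions.

Checks before fitting:

1. Locate any new acceptor motif (pyrimidine, adenine, guanine) lying after a donor and plausible branch point.
2. Look for new junctions by RT-PCR across the donor, edit and native acceptors, preferably with the nuclear exosome impaired. Sequence the products.
3. Collect matching data from a short in-frame hairpin-tip deletion, with protein function and cleavage loss verified.
4. Mutate the donor in all three strains. Splicing is implicated if this restores the recoded strain's shortfall relative to the deletion but barely affects wild type.

Remedy: Fit the model using an allele that adds no junctions. Cover several times and stress strengths, since the balance between routes shifts. Do not apply a standard correction. The bias rests on qualitative genetic comparisons in one gene, so its size must be measured in yours.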